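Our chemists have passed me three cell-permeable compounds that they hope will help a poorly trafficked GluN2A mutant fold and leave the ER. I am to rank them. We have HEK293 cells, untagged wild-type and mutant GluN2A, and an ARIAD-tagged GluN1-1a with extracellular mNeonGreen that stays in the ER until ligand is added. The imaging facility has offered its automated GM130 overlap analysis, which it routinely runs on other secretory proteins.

These receptors contain GluN2A, and that makes me wary of the facility's offer. In HEK293 cells, even healthy GluN1/GluN2A can be on the surface an hour after release without ever looking enriched in the Golgi. A compound could restore trafficking completely and still seem inactive by overlap. My ranking should rest on surface staining at 60 minutes.

1. I will check the premise, since the evidence is thin and differs among labs. I'll stain wild type for surface receptor at 0, 30, 60 and 120 minutes, and follow mean intensity inside versus outside the GM130 mask over the first hour. GluN1/GluN3A at 0 and 30 minutes is my positive Golgi control. If it rises while GluN2A stays flat yet surfaces, the choice is settled.
2. I will cotransfect tagged GluN1-1a with GluN2A at 1:2 and apply each compound or vehicle. The tag stays on GluN1 because tagged GluN2A can leak out.
3. At about 24 hours, I will give 1 µM release ligand for 60 minutes, withholding it from a matched set.
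4. I will fix in 4% paraformaldehyde for seven minutes, apply anti-mNeonGreen and a far-red secondary without permeabilizing, and fix again.
5. I will divide each whole cell's background-subtracted surface signal by its native green fluorescence and scale to released, vehicle-treated wild type. Each condition needs 50 or more cells across independent transfections.
6. I will analyze the logarithms with variant, ligand and compound as factors, and rank compounds by their improvement over vehicle.
7. I will confirm that unreleased cells and ligand-treated cells carrying only GluN1-1a show essentially no staining.

For any hit, I'll see whether steady-state surface expression improves too. A compound might also raise the signal by slowing internalization, so I'll run an antibody-uptake assay before telling the chemists that it helps export.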